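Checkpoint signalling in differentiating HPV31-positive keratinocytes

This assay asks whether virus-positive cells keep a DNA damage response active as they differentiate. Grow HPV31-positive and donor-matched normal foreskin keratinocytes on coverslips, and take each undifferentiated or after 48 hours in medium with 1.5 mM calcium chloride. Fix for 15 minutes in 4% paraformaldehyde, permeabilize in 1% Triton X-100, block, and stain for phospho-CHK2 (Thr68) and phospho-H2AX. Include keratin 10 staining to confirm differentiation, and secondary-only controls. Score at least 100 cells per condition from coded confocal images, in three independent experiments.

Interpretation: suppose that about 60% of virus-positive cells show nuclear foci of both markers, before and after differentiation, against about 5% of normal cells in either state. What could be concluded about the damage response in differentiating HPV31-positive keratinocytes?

Phospho-H2AX marks chromatin around DNA breaks and stressed replication forks, while CHK2 phosphorylation at Thr68 reports checkpoint signalling, chiefly from ATM. Finding both in nuclear foci is stronger evidence than finding either alone. The donor-matched normal cells also show that neither calcium treatment nor the staining procedure produces many such foci by itself.

One concern is that the virus delays differentiation, so that the positive cells at 48 hours might simply be those that have not yet differentiated. For this to explain an unchanged frequency of 60%, most of the culture would have to remain undifferentiated, or foci would have to become much more common in the undifferentiated remainder. HPV31-positive keratinocytes do differentiate in high calcium, and the keratin 10 stain would expose a failure on that scale. Noting the foci in keratin 10-positive cells makes the point directly.

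A second concern is that E7 keeps cells replicating, and ordinary S phase can produce some phospho-H2AX foci. However, undifferentiated normal keratinocytes also proliferate, yet only 5% score positive for both markers. Ordinary cycling is therefore very unlikely to account for a twelvefold difference. Replication stress caused by viral proteins could contribute, but that would be a cause of a real damage response.

The result would support the conclusion that HPV31-positive keratinocytes have an activated damage response, consistent with ATM–CHK2 signalling, before differentiation and retain it after 48 hours in calcium, whereas normal cells show little activation in either state. Differentiation neither switches the response off nor detectably increases the fraction of cells showing it. Whether the foci lie on viral genomes, and whether the signalling is needed for viral amplification, are separate questions that would require viral DNA FISH and kinase inhibition or depletion, respectively.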